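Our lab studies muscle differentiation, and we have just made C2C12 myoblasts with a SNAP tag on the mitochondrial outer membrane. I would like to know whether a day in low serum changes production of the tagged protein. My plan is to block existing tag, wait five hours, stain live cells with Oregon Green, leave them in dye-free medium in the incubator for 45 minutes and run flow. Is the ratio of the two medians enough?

Taken at face value, that ratio could report faster mitochondrial clearance as lower production. If low serum increases mitophagy, those cells will lose more label during your 45 minutes. Such loss occurs with OMP25-SNAP in activated mouse CD8+ T cells, but that does not establish it in myoblasts, so run a time course first.

For each serum condition, harvest and label the cells, wash them two or three times in cold buffer, and measure a portion straight from ice. Make sure it is clearly brighter than untagged and freshly blocked cells. Put the remainder at 37°C with vehicle or bafilomycin A, using 20 nM as a starting dose, and sample after 30, 60 and 120 minutes. Subtract the matching untagged median at every point, then divide by the corrected initial value.

If specific signal stays level in both conditions, keep your washout and take the ratio of corrected medians. If it falls, base the ratio on the immediate readings and report retention separately. Protection by bafilomycin would implicate lysosomes.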